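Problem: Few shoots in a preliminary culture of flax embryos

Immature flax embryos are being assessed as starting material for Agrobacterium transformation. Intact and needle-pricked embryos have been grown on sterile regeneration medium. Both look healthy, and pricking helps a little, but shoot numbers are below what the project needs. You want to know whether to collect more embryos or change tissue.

Possible cause: The preliminary culture left out part of the real treatment. It is natural to regard bacteria-free yield as the maximum, since infection often harms regeneration. However, in immature camelina embryos, inoculation after pricking can raise shoot numbers to double or more those from pricking alone, while doing little to intact embryos. The evidence is preliminary, and flax could respond in either direction. Measure the combination before deciding.

What to do:

1. Collect embryos of one genotype at a uniform stage, and pre-culture them alike.
2. Divide them among untreated, pricked, inoculated, and pricked plus inoculated groups, with at least three dishes of 20 in each. Protect the last group if material runs low.
3. Add a pricked group that goes through the inoculation liquid and all handling without bacteria.
4. Prick immediately before inoculating. Use the strain, density, infiltration and co-cultivation conditions planned for the real flax work.
5. Take every group through your usual initiation, elongation and rooting media. Use the same antibiotic against Agrobacterium in all of them, such as 150 mg/L Timentin, and no selective agent.
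6. Divide each dish's adventitious shoot count by its starting embryo number. With dishes as replicates, compare the change caused by inoculation in pricked embryos with that in intact ones.
7. Compare real and mock inoculation. A similar gain in both points to media or handling.

How to decide: Keep or reject the tissue on its pricked plus inoculated yield. Divide the number of unselected shoots you need by that yield to find how many embryos to collect, and check shoot numbers again during elongation before preparing rooting medium. If the yield is still too low, changing tissue is reasonable.

This measures regeneration only. Transgenic recovery needs a separate run under selection, with each plant checked by PCR.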